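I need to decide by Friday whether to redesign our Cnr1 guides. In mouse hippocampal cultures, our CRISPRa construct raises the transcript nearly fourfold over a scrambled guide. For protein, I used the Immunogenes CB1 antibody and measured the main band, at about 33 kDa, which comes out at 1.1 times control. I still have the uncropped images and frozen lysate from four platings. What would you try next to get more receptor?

Keep your guides for now, and look near 45 kDa on the uncropped images. Successful activation can strengthen a faint band there roughly two- to fivefold while leaving your 33 kDa band flat. Even knockout validation cannot promise that a band will follow increased expression, because it establishes only that the band needs the gene.

1. Designate ~45 kDa as the primary measurement now.
2. Blot serial dilutions of your frozen lysate to find a linear exposure for each band. This also tests whether saturation explains the flat result.
3. Normalize each band to loading, then divide by its own mean in the scrambled controls. Avoid adding the bands, since the large constant signal would dilute any increase.
4. Present both results, named by mass, because their molecular identities are unknown.
5. Compare with qPCR for direction only, and verify with another CB1 antibody or an agonist response.

Findings differ between labs, so confirm the pattern in a fresh plating. Revisit the guides if neither band nor the independent assay shows an increase.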